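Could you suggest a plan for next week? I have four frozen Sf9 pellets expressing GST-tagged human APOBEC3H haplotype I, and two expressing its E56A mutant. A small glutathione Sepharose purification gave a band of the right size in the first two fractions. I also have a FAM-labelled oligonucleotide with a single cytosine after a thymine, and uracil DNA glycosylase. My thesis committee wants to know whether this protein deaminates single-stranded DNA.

A product band arises when the enzyme turns cytosine into uracil, glycosylase removes the uracil, and alkali breaks the strand. A blank lane can therefore just mean that the enzyme did not survive purification. Your fusion can lose all detectable activity on elution, so assay it on the resin, on the day of capture.

1. Wash freshly loaded beads in cold PBS with 250 mM NaCl, with and then without 1% Triton X-100.
2. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Immediately mix 18 µL with 2 µL of 1 µM oligonucleotide, and keep it suspended for two hours at 37°C.
4. Treat the supernatant with glycosylase, then alkali, and run a denaturing gel.
5. Calculate product/(product + remaining substrate) after subtracting background. E56A and no-glycosylase lanes should lack product.

The elution loss is unquantified and unexplained. You can check it by comparing equal amounts of bound and eluted protein from one batch, but never call the enzyme inactive from fractions alone.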